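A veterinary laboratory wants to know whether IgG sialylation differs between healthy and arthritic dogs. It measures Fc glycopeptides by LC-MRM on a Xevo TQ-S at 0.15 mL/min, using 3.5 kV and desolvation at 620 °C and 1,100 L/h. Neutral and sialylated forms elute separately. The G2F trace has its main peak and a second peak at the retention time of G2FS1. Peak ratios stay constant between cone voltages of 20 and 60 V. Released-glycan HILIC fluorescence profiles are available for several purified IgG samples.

Question 1. What does the second peak suggest, and how should it be quantified?

Answer. It probably comes from molecules that traveled through the column as G2FS1 and then lost sialic acid in the source. This lowers the sialylated signal and inflates G2F if the extra peak is included. Select a sensitive product ion, such as the m/z 138 oxonium ion. At the G2FS1 retention time, integrate the parent area P and the G2F area D, and compute F = D/(D + P). Leave the native G2F peak out of D.

Question 2. Why are the constant ratios no reassurance, and what should be adjusted?

Answer. They show only that cone voltage does not control the loss over that range. Breakage during spraying and drying would be present at every point of the ramp. The likely controls are desolvation temperature and gas flow, followed by capillary voltage, and optimizing them jointly matters most.

Move to about 400 °C, 400 L/h and 3 kV. Run all eight combinations of a high and a low level around that point, plus replicates of the point itself. Fit models for F and parent area, and pick a region where F is smallest while the peaks remain quantifiable. Next, screen the cone around 40–50 V and the offset around 50–60 V, choosing by sensitivity if F is indifferent. Keep this screen, since the behavior is documented for just one backbone and instrument model, and canine glycopeptides could respond differently.

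Question 3. What remains before the dogs can be compared?

Answer. Glycoforms still differ in response. Under the final conditions, measure a reference sample and obtain k for each glycoform by dividing its HILIC fraction by its MRM fraction, making sure both measurements represent the same glycan population. Convert sample areas A to kA/Σ(kA). Confirm agreement on samples that played no part in setting k, watching especially for a shortfall in sialylated forms.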